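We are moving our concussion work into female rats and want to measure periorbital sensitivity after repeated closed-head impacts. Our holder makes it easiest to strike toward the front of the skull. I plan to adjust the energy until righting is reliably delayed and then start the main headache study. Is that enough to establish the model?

No, check placement first. In young adult male C57BL/6J mice on CHIMERA, bregma impacts produce periorbital allodynia at six days, while impacts about 5 mm forward leave thresholds near sham, despite similar righting delays. That may not transfer to female rats. Pilot randomized sham, bregma and frontal groups, using equal impact energy and verifying contact with ink. Measure thresholds blind at baseline and six days after the last impact, and estimate the site difference with a confidence interval. If neither site works, check placement, energy and the assay. Keep your frontal site only if it lowers thresholds against sham.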